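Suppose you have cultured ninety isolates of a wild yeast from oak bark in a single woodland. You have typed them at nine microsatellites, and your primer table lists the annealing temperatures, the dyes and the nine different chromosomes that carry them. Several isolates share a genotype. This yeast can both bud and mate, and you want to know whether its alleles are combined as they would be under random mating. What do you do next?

We begin by asking whether each marker is its own locus. That can fail in panels designed without a genome, where two primer pairs may amplify overlapping stretches of DNA. Their alleles then travel together however freely the organism mates, and we would have to drop one. But look at your primer table. Nine markers sit on nine chromosomes, so they cannot overlap or be physically linked. We keep them all and run the ordinary analysis.

Define the multilocus genotypes, and check that the genotype accumulation curve flattens. Make a clone-corrected copy of the data, with one representative of each genotype. Now run poppr's `ia` with 999 permutations on both versions, and read r̄d, the standardized index of association. Give priority to the clone-corrected result, because repeated genotypes can create association by themselves.

If that result is not significant, your data are compatible with random mating. If it is significant, take the departure seriously, and ask whether you have pooled distinct lineages before you attribute it to budding or inbreeding.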